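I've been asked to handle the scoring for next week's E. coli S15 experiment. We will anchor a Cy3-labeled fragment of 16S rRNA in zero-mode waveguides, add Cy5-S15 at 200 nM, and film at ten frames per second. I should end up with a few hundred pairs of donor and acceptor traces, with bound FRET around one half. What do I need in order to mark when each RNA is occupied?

I can't trust a midpoint FRET cutoff everywhere. In this system, the acceptor sometimes wanders while the donor stays level, inflating FRET enough to mimic binding. I need a donor drop too.

For those traces, I'll remove donor blinks and bleaching, take the upper donor plateau's median as D0, and compute A(t) × [D(t) − D0]² from acceptor A and donor D. An unchanged donor keeps this near zero. It's workable for S15, though not shown to beat adjusting cutoffs by hand. I'll set one threshold per trace and confirm that calls above it have opposing steps.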